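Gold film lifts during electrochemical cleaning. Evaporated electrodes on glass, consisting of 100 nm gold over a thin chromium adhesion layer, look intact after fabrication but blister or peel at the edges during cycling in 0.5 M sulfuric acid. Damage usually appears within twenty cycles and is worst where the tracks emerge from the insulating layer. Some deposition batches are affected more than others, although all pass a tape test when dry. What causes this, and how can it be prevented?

The likeliest cause is acid reaching the chromium through edges and pinholes. At the positive potentials used for gold cleaning, chromium can dissolve and undercut the film, which a dry tape test won't predict. The insulation boundary adds a crevice and concentrates stress. Batch differences probably reflect porosity, glass cleanliness or chromium oxidising before the gold arrives.

- Cycle less aggressively. Try five to ten cycles at 100 mV/s from about 0 to 1.4 V versus Ag/AgCl, avoiding gas evolution, which can lift films.
- Exclude chloride, which dissolves gold, by using a mercury/mercurous sulfate reference or a chloride-free bridge.
- Plasma-clean and dry the glass, then deposit about 5 nm chromium and the gold without breaking vacuum. Titanium is a good replacement because it resists anodic dissolution much better.
- Cover the metal edges with fully cured, acid-resistant insulation.

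To locate the problem, soak one chip in the acid unpowered, cycle a second gently and give a third your usual treatment, all from one batch. Damage on soaking points to poor adhesion or insulation, while damage only on cycling implicates the potential window. Look through the back of the glass for undercutting.

For existing weak batches, skip cycling and use UV-ozone or brief oxygen plasma, if the insulation tolerates it, followed by an ethanol soak.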